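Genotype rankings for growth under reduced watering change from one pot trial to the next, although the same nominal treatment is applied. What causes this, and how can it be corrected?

The likeliest cause is that the same watering produces different stress. Larger plants dry their pots faster, and weather, soil and packing change the severity between trials. Weigh daily and rewater each pot to a target matric potential, using a retention curve and one uniformly packed soil batch. Check that penetrometer resistance at target also matches between trials. Even loose soil can harden with moderate drying, so cereal rankings may partly reflect sensitivity to hard soil.

Noise comes next, since similar genotypes swap ranks by chance. Use six to eight replicates in randomised blocks, include common checks, and analyse growth against each genotype's watered control, adjusting for starting size.

Genotypes also respond differently to temperature and evaporative demand, so log both and start treatment at a consistent stage.

To distinguish these, look at existing data. Rankings that track plant size suggest unequal stress, while wide confidence intervals suggest noise. If clear reversals survive matched stress, report rankings by environment.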